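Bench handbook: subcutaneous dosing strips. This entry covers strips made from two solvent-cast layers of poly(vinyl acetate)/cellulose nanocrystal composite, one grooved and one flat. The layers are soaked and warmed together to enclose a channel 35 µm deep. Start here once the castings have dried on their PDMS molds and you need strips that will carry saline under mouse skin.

1. Leave both layers on their molds. Films peeled now look excellent but keep only a quarter to half of their groove depth once soaked and bonded.
2. Heat-press them between PTFE sheets at 90 °C for one hour, then cool and demold. This preserves the channel through sealing. Pressure is not established, so use the lowest that works on test pieces.
3. Implant channels about 50 µm wide, because even pressed 100 µm channels can collapse. Evidence is limited, so verify delivery.
4. Measure bonded cross-sections, since open grooves overstate the final height.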